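A yeast microscopist would expect a fluorescent actin marker merely to display the cytoskeleton. However, Lifeact-GFP can partly correct a misshapen mutant, probably by changing actin dynamics. A helpful supplement then has less to repair, although the actin still looks abnormal.

Similarly, bafilomycin is added to measure cellular recycling by blocking its final stage. It also raises an early recycling signal in fed cells, probably through reactive oxygen species, so using them as the reference understates the response to starvation.

In both, the tool has already shifted the starting point.

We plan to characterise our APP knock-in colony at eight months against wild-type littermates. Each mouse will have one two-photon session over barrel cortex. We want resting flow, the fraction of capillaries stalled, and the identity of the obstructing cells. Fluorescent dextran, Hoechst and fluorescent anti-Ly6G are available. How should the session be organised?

Identifying the cells means attaching a probe to the cause of the obstruction. Anti-Ly6G corresponds to Lifeact, and the amyloid mouse to the mutant. Even a non-depleting 0.1 mg/kg can raise its flow while leaving wild-types unchanged, probably by reducing neutrophil adhesion. Labelling first could thus understate the deficit, even with stalls still visible. Unlike a genetically encoded marker, however, antibody can wait until the baseline is recorded. Reports from other labs are mixed, so include the check below.

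1. Inject dextran alone, record flow, and count stalls as stationary shadows.
2. Add 0.1 mg/kg anti-Ly6G last to identify cells, accepting that later stalls may be fewer and shorter.
3. Follow the same regions in both genotypes, including isotype-injected mice, and test the genotype-by-treatment interaction.
4. Report the deficit from the first recording.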